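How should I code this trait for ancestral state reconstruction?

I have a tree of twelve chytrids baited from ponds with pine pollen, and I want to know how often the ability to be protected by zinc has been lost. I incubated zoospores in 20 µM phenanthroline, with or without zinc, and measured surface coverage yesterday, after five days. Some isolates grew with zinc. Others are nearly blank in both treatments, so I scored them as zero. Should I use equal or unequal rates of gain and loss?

Best answer: Check those zeros before choosing rates. A living spore that cannot develop occupies about as little space as a dead one. Zinc may have kept some of your blank isolates alive, in which case your tree could show losses that never happened. You need to see what grows once the chelator is gone, so save your plates.

1. For each isolate, aim for duplicate wells of solvent, zinc, chelator and zinc plus chelator from at least three independent harvests. Add 100 µM ZnCl₂ at the outset, or less if zinc alone harms growth.
2. In new runs, try 4, 20 and 100 µM phenanthroline, since the informative dose may differ between isolates. Compare 20 mM MgCl₂ and CaCl₂ for specificity.
3. Image on day 5, and keep even the blank wells.
4. Make the change that matters most: give every well medium with no chelator or added metal, using 1 mL in a 24-well plate. Treat the chelator-only wells exactly like the rest. Gently spin down and return unattached spores, and take a picture to confirm that they remain.
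5. Image on day 9 with unchanged settings, or later for slow isolates. Check that new coverage consists of sporangia and not precipitate.
6. For each day, subtract the chelator-only area fraction from the combined-treatment fraction. Test this in a beta mixed model with metal, chelator, time and their interactions, plus random effects for wells nested within harvests. Adjust for multiple comparisons.

Now code growth during exposure separately from protection that appears only after recovery. Equal regrowth calls for more chelator, while no regrowth calls for less chelator or a shorter exposure. Leave those isolates as unknown meanwhile.

Evidence for delayed protection is limited, so some zeros may stand. Also, avoid calling the trait zinc-specific on rescue alone, because the metal may simply bind the phenanthroline.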